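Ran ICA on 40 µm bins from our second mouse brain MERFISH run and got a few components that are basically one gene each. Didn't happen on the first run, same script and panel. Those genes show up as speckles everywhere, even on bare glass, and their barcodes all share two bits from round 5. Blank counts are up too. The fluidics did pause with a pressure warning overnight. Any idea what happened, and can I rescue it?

Most likely round 5 failed during the fluidics pause, leaving fluorescent debris or precipitated readout probe. Specks bright in both channels supply two bits, so little extra noise is needed for a false call, even on glass.

Check the log timing and compare raw images from rounds 4 to 6. Blanks sharing those bits should dominate. If round 5 spots persist into round 6, suspect failed cleavage instead.

To rescue it, mask the specks and decode again, or tighten intensity and spot size filters until blanks match run one. Failing that, drop the affected genes from both runs and rerun ICA. Check every gene using either bit, since some may have lost counts.

Before the next run, flush the lines, check flow and use fresh buffers.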